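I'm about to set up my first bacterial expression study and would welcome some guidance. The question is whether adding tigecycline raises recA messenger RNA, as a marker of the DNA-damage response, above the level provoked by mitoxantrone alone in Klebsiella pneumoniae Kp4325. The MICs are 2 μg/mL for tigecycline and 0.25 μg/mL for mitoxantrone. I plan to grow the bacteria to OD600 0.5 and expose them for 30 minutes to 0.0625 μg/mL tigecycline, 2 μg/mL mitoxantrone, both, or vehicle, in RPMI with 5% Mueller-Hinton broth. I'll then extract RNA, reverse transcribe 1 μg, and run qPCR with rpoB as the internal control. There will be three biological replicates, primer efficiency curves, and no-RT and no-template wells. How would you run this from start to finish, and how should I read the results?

Let's first ask whether we will be sampling living cells. Mitoxantrone is at eight times its MIC, so some killing is possible, but tigecycline is at only a thirty-second of its own, and exposure lasts 30 minutes in a dense culture. The recA response begins within minutes, while bacterial messages also decay within minutes, so cells that have stopped transcribing contribute little. We would need rapid, extensive killing to distort the comparison, which is unlikely here. Plating a washed aliquot at harvest will document survival.

We should also consider rpoB, since a fall in it would look like a rise in recA. A one-cycle shift would fake a twofold change, but so little tigecycline is unlikely to cause that, and mitoxantrone is present on both sides of our main comparison. With equal RNA input, we can check that its Cq stays within about half a cycle.

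The plan is sound, so we grow three independent cultures to OD600 0.5 in the assay medium and split each four ways, matching solvent and using fresh tigecycline. After 30 minutes shaking at 37 °C, we mix samples straight into RNA stabiliser, pellet, lyse, column-purify and treat with DNase. We check RNA quality, reverse transcribe 1 μg with random primers, and run diluted cDNA. We want efficiencies of 90 to 110%, single melt peaks, blank no-template wells, and no-RT signals at least five cycles late.

For each sample we subtract the rpoB Cq from the recA Cq. We then subtract the mitoxantrone value from the combination value within each culture, test those differences, and report fold change as 2 to the power of minus ΔΔCq. Mitoxantrone should exceed vehicle, and tigecycline alone should sit near it. A consistent further rise with both means tigecycline increases recA message, supporting a stronger damage response without proving more DNA lesions. No rise means no detectable enhancement at this dose and time.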